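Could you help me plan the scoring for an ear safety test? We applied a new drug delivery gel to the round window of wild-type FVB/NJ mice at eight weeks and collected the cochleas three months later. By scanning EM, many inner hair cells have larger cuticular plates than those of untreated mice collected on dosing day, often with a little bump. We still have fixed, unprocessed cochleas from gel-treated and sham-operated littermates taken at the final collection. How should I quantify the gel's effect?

Make those sham littermates your reference. Your mice reached nearly five months, and healthy FVB/NJ plates can enlarge and grow a knob by about four, so the dosing-day comparison could blame the gel for age. This is known from just one colony, and your shams will check it.

Image matching cochlear positions at one tilt, set area and knob criteria from the shams, and compare the fractions flagged. Because surfaces can look alike, section doubtful bumps radially for transmission EM. A uniformly dense plate supports normal aging, whereas a broken or displaced one indicates damage.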